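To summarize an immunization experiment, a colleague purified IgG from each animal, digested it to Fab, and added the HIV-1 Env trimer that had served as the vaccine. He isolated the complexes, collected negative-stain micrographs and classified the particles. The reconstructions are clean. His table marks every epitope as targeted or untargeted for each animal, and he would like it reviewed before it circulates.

Maps like these arise when enough Fabs of one specificity stay bound to intact trimers to form a recognizable particle class. They therefore depend on the probe as well as the serum. Minor responses, especially against conserved gp41 sites, may go unseen on the vaccine trimer and emerge on a relative. Loss of strain-specific binders or reduced trimer disassembly could explain this, though neither mechanism is established.

The "untargeted" entries therefore need more work. He should select a stable, native-like heterologous trimer that the sera recognize. Roughly 85% amino acid similarity is a reasonable starting point, with little evidence about the optimum. Each animal's Fab should be divided between the two trimers, using 0.5–1 mg per 15 µg trimer in separate overnight incubations, followed by size exclusion and equivalent imaging.

The revised table should show each probe's epitopes, any disassembly, and the union, labeled as a minimum repertoire. Repeating the matched complex helps identify sampling effects. If the second probe adds sites, a third is worth considering. Remaining blanks should read "not detected with these probes."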